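When you model hypoxic injury in a proliferating neuronal cell line with glucose present, for example to test protective compounds, removing serum can remove most of the injury you need to measure. In human SK-N-SH neuroblastoma cells in 10% serum, oxygen deprivation raises lactate dehydrogenase (LDH) release from 48 hours, whereas cells without serum remain largely unharmed through 72 hours. Routinely switching to serum-free medium could therefore leave a compound almost nothing to protect against.

Serum removal probably protects because resting cells spend less ATP on protein synthesis. In serum-fed SK-N-SH cells, blocking translation preserves ATP, and it protects because ongoing protein synthesis promotes the injury. Expect treatments that slow translation to protect these cells, though protection can be partial and fade after 48 hours.

Keep 10% fetal calf serum in the deoxygenated exposure medium as your default for neuroblastoma cells, and allow 48 to 72 hours under 95% N2/5% CO2. Include 5 µg/mL cycloheximide as a positive control for protection; in serum-fed SK-N-SH cells, it holds LDH release at normoxic levels for 72 hours. If a test compound protects, measure protein synthesis before crediting a more specific mechanism.

Results on serum removal differ between labs, so check your own cells first. Run hypoxia and normoxia, each with and without serum, at matched starting density, and read LDH at 24, 48 and 72 hours. Give each condition its own cell-free blank and lysis maximum, because serum contains LDH and affects growth. Compare the injury above each matched normoxic control. If neither medium gives injury, check oxygen leaks, exposure time and growth state.

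The serum effect is known from SK-N-SH, so check first in other neuroblastoma lines, and don't assume that it carries over to reduced serum, high-glucose medium or combined oxygen and glucose deprivation. Do not extend it to non-neuronal tumour lines: in NG97ht glioma and NCI-H460 lung cancer cells, cutting serum to 0.5–1% increases hypoxic death. The reason for this difference is unknown.

Serum-free medium is still right for primary mouse cortical neurons, which are severely injured by 48 hours of hypoxia in their usual Neurobasal-A with B27. Likewise, a low-serum or serum-free model that already gives clear injury above its normoxic control needs no added serum.

If your pilot shows more hypoxia-specific injury with serum, keep full serum throughout the exposure. If hypoxia-specific injury is clear and equal or greater without it, serum-free medium is fine for your cells.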